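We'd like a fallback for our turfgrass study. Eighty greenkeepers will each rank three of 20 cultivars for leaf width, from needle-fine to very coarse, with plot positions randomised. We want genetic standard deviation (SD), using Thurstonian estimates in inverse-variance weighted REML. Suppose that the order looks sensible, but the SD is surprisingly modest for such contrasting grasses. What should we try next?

Careless judging would be the usual suspect, but a sensible order would argue against it.

Consider instead that the judgements may be too easy. Rank data get their scale from disagreement, so an item on which everyone agrees has a clear position but an ill-defined distance. Its variance soars and its weight collapses. Since this happens at both extremes, the apparent spread contracts.

With only 12 rankings apiece, your finest and coarsest grasses could receive unanimous verdicts. I'd suspect that a modest SD reflected their loss from the calculation, and wouldn't yet take it as a fact about turf.

Start by listing cultivars always placed first or last, and plotting quasi-variance against estimated mean. Steeply exploding ends are the warning, even in a converged fit. Resist removing those cultivars, which would cut off the tails too. Next, feed simulated ranks from your layout through both stages, with true SDs well above your estimate, to see whether they yield equally modest answers.

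If they do, recruit more greenkeepers. Sparse rankings analysed this way tend to underestimate a genetic SD of about twice the residual SD or more. Judging from simulated crop trials, around 30 replicates per cultivar generally cover smaller ratios, while larger ones may demand over 100. Until you have enough, report the order alone.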